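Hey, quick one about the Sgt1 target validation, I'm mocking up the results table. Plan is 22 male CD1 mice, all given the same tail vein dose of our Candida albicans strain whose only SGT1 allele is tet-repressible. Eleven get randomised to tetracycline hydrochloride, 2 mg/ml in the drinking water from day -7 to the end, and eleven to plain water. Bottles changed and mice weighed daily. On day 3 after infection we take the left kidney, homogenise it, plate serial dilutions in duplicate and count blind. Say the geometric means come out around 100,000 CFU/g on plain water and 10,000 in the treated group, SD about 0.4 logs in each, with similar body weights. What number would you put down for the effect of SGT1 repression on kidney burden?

Your groups differ in tetracycline exposure as well as SGT1 expression, so any effect of the drug itself won't cancel. Could it plausibly produce a tenfold drop? Drinking-water dosing should give blood levels of roughly a microgram per ml or less, far below those that directly inhibit Candida. Ten days of treatment will alter gut flora and could shift immunity, but you are seeding the kidney intravenously, and 90% protection by that route is unlikely. The mice might also drink less, although similar daily weights argue against substantial dehydration.

Your comparator also expresses one SGT1 allele from an artificial promoter, so the result describes repressed versus unrepressed in this strain, which needn't equal the difference from wild type.

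I'd put down a 1.0 log10 reduction, meaning tenfold or 90%. The standard error is about 0.17 logs, giving a 95% confidence interval of about 0.64 to 1.36 logs, or 4- to 23-fold. Label it "tetracycline versus water, tet-SGT1 strain, day 3". Repression is the likeliest explanation for most of that drop, and a non-repressible parent strain with and without tetracycline would let you measure and subtract any contribution from the drug.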